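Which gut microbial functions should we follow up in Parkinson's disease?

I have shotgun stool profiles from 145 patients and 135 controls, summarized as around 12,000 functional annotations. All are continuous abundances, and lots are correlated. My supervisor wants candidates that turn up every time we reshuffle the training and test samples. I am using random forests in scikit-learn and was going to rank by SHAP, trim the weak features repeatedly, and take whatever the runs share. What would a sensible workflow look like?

Best answer: Begin with Gini importance averaged over many forests. Your supervisor's rule removes an annotation if it misses just one cutoff, so ranking stability largely decides what remains. SHAP can give a much smaller shared list, or none at all, while classifying about equally well. AUC will not warn you.

1. Create ten train/test splits.
2. In each training set, fit 20 forests, giving each its own seed and held-out validation subset.
3. Average their normalized `feature_importances_` vectors. These sum each feature's sample-weighted reductions in the impurity 2p(1−p), where p is the proportion of patients at a node.
4. Sort the averages from high to low, draw a line between the curve's ends, and find the point farthest below it. Keep everything ranked above this knee. Avoid a preset count, as the right size could be ten or a thousand.
5. Refit on the survivors for up to five rounds, storing the lists and median AUC each time. Expect the biggest drop in round one and little change after round two.
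6. For every round, tabulate annotations chosen in all ten splits, in eight or more, and at least once.
7. Look first at the round with the highest median AUC, but go back if its list is tiny. When groups separate easily, a handful of annotations can maintain accuracy while other informative ones are pruned away.

Verify that the unanimous list plateaus as you add splits and that test AUC stays near the unselected model's. Distrust any list from a weak classifier. Selection inflates validation AUC, and choosing a round by test AUC makes that optimistic too, so confirm in an independent cohort.

Labs have had mixed results, so compare Gini and SHAP selection frequencies on your own identical splits. More reproducible does not necessarily mean biologically truer. Gini also favors variables with many distinct values, so this advice may fail if you add categorical predictors.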